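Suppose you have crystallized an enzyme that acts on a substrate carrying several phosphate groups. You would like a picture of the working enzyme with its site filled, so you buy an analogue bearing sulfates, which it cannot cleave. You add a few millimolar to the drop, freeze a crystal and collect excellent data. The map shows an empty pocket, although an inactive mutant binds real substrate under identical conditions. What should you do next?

A quick report would say that the analogue is a poor mimic, and that could mean discarding a perfectly good ligand. You have tested only the pH at which your crystals happened to grow. Two and a half units away, it might be a hundred times more potent.

Why would the substrate behave differently? One plausible explanation is that phosphates can pick up protons, whereas sulfate esters remain charged. The protein's own carboxylates may have to be protonated before they will tolerate the analogue.

So your first and most valuable move is to plot IC50 against pH. Hold the substrate concentration constant, and cover everything from the growth pH to far past the catalytic optimum.

Second, turn potency into occupancy. For a competitive inhibitor, Ki equals IC50/(1 + [S]/Km), with [S] the substrate concentration and Km measured at that pH. Ligand at concentration [L] then fills a fraction [L]/([L] + Ki). Expect less in a salty, tightly packed crystal.

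Third, grow your crystals wherever they are happiest, and transfer them to the best pH for inhibition that they can endure. Prepare that solution afresh with plenty of buffer, say 0.6 M, because both ligand and carried-over liquid can drag the pH away.

Fourth, push the ligand close to saturation. A quarter of an hour is a reasonable first soak.

Fifth, carry the same buffer, pH and ligand level into the cryoprotectant. Should diffraction fade, soak more briefly or approach the pH through intermediate drops.

Sixth, demand the whole molecule in an omit map, with a recognizable feature to orient it. A solitary tetrahedron is probably inorganic phosphate or sulfate. Another empty map sends you back to pH ahead of overnight soaks or cocrystallization.

Remember that the evidence here is sparse, and changing solutions may also remove interfering salts. Trust your own inhibition measurements, and stay put if binding is already strong.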